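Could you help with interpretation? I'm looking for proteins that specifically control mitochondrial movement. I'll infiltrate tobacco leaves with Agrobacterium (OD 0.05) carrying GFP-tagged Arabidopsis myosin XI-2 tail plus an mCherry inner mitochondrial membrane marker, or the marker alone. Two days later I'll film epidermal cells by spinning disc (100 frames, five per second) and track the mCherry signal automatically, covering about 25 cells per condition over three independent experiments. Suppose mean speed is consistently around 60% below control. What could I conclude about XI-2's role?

Let's follow the tail from its expression to the speed we calculate. Agrobacterium delivers the construct, and the cell makes a cargo-binding fragment with no motor. Infiltration itself can stress cells, but the control is infiltrated too and OD 0.05 is mild. Provided total bacterial loads are similar, that is unlikely to explain a 60% drop.

Where does the tail go next? Some may occupy myosin attachment sites on mitochondria, but nothing confines it there. It can also compete for adaptors shared by several tobacco myosin XIs, or interfere with the myosins themselves. These motors move ER, Golgi and peroxisomes and drive cytoplasmic streaming, which carries mitochondria along. To explain our result, the tail would only need to slow that shared traffic substantially. This is the expected behaviour of overexpressed myosin XI tails, and XI-2 is a major contributor to general organelle movement.

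Then we film mCherry, leaving every other organelle out of the measurement. Five frames per second should be adequate for tracking, though the mean combines directed runs, passive drift and pauses. A mitochondrion that has lost its own motor and one sitting in stalled cytoplasm both give us a low number, and the marker-only control cannot separate them.

So we could conclude that the XI-2 tail inhibits mitochondrial movement, consistent with myosin XI dependence, but we could not call XI-2 a specific mitochondrial regulator. Most likely, Golgi and peroxisomes will slow as well. We should track those alongside mitochondria at matched tail expression, add a GFP-only control, check that actin and cell viability are preserved, and see whether the tail actually localises to mitochondria. Comparing the same organelles in an Arabidopsis xi-2 mutant and a complemented line would then test the native protein's role. A specific candidate should slow mitochondria while largely sparing the other traffic.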